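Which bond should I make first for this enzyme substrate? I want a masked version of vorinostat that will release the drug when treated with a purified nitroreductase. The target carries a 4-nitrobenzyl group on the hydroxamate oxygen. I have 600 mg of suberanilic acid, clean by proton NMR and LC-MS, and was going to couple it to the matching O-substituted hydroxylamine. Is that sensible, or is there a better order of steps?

Go ahead and couple your acid to O-(4-nitrobenzyl)hydroxylamine. Dissolve the acid in dry THF, add a slight excess of PyBOP along with triethylamine, and then add the alkoxyamine. If yours is the hydrochloride, include an extra equivalent of base. Stir at room temperature until the acid is consumed, then work up and purify. A yield of about 60–90% is a reasonable expectation.

The order of steps does become a problem when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl. That group's hydroxylamine is unstable, so you would make the hydroxamic acid first and alkylate it with the chloromethyl nitroimidazole. Your mask is nitrobenzyl, whose hydroxylamine couples well. You therefore have no reason to take on sodium hydride in DMF, and you keep the benefit of a reagent in which the mask is already attached through oxygen.

Confirm the product by NMR and LC-MS. Before the enzyme assay, check by HPLC that it contains no free vorinostat, which would appear as background release in your enzyme-free control.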